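Researchers making non-infectious virus-like particles tend to take a heavy pellet of the shell protein Gag as evidence of assembly. However, a defective mutant can sediment well without making recognisable shells, probably as aggregates riding on shed membrane. A necessary part of the protein then appears optional.

Wastewater chemists likewise credit microbes with all the dissolved carbon that disappears from a sludge bottle. With a polymer, much can leave the water unconsumed, probably as fragments clinging to sludge or glass. Oxygen uptake gives the sounder measure.

Both assays record where material ends up, and overstate one way of getting there by ignoring the others.

**Worked case**

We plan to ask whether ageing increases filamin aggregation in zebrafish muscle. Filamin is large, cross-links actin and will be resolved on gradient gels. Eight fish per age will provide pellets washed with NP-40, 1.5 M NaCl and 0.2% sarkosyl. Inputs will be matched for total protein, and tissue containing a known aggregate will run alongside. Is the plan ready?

Again, a destination is being used to identify a process. Aggregated filamin is the counterpart of assembled shells or consumed carbon. Filamin doing its ordinary job on actin could be the unwanted addition, inflating the apparent aggregate load. The positive control cannot expose this, because it tests only retention.

Should old muscle lose that working pool, a rise in aggregates could even appear as a fall. This is a suspicion for filamin, prompted by the actin binder TRIOBP-1, whose mild brain pellets can weaken by half where aggregates are more prevalent.

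The plan needs a harsher extraction, validated first. At 0–4 °C, extract spare muscle twice in 0.5% Triton. Then, spinning at 130,000 × g for 45 minutes each time, wash twice in 1.6 M sucrose with Triton, digest overnight with DNase I in 1 M NaCl, rinse, and wash twice in 0.5% sarkosyl. Strengthen the washes if actin remains, and ease them if the known aggregate vanishes.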